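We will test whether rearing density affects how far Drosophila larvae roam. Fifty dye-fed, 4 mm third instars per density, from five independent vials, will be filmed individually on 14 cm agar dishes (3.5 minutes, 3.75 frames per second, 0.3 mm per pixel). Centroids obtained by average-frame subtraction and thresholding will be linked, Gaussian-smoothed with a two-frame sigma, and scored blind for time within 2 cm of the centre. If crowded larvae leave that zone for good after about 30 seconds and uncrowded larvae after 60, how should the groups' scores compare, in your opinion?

The two-frame smoothing sigma is the detail to check, because the score depends on when a track crosses a boundary, and smoothing can move a track as well as remove jitter. At 3.75 frames per second, that sigma is about 0.53 seconds. A larva crawling at roughly 1 mm/s covers about half a millimetre in that time, which is less than two pixels and a small part of its 4 mm body.

A symmetric Gaussian filter leaves straight, steady movement where it is and introduces no lag. It does trim sharp turns and head sweeps, typically by a few tenths of a millimetre. Against a zone radius of 20 mm, this could shift an exit time by a fraction of a second, or perhaps a second or two for an animal turning right at the boundary. To change the comparison, it would have to bias one group relative to the other by a substantial part of 30 seconds. A filter this narrow, applied equally to both groups, cannot plausibly do that, and the smoothing can stay as it is.

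Assuming that larvae start at the centre and stay within the zone until their final exit, crowded animals should score about 30 seconds of the 210-second recording, or 14%. Uncrowded animals should score about 60 seconds, or 29%. That corresponds to roughly 113 and 225 frames, respectively. Individual scores will scatter and may overlap, and the five vials per density provide the independent replicates for judging how consistent the difference is.

The crowded group should therefore score about half as much time in the centre as the uncrowded group, a gap of about 30 seconds or 14 percentage points. Their lower score would correctly reflect earlier dispersal from the starting area, and the proposed tracking is well suited to measuring it.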